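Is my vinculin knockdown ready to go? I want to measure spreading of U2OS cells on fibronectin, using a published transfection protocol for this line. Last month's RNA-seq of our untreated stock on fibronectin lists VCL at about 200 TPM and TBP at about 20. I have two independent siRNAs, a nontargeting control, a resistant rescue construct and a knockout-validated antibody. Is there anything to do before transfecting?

Yes, it is ready, and you can go straight to transfection. Borrowing a line from a publication causes trouble when the target is barely expressed there, as suggested by unrelated RNA-seq controls consistently below about one part per million. Your own stock, on your assay surface, has vinculin mRNA well above TBP. You have no reason to survey public datasets or change lines.

Transfect each siRNA separately, starting around 10 nM, with the nontargeting control at the same concentration. Blot at 48 and 72 hours, extending the time if protein persists, and choose a point with substantial depletion. Ordinary relative qPCR is appropriate for following the mRNA because the starting signal is real.

Replate equal numbers of cells on fibronectin, fix them after the same interval, and measure cell area blind to treatment. Repeat with independent transfections and treat those as your replicates. If both siRNAs remove the protein and change spreading in the same way, and the resistant construct reverses the change, you can attribute it to vinculin.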